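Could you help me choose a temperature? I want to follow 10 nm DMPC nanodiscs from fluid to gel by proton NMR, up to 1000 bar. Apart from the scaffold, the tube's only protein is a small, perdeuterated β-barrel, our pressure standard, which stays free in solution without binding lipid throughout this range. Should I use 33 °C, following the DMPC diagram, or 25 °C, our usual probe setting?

Overlap from the barrel's methyls would be the common worry, but perdeuteration takes care of that. You are applying a pure substance's diagram to a mixture, which misleads when the extra component alters the behaviour being predicted. A small barrel embedded in these discs does just that, delaying gelation by 600–650 bar, or about 10 °C, probably because lipids stay disordered against its surface. That requires contact with the bilayer, however, and yours remains in solution. Your discs are effectively empty.

Follow the diagram and use 33 °C. At about 60 bar per degree above a melting point of 25 °C, the midpoint should lie near 480 bar, whereas at 25 °C you would begin halfway through the transition. Take spectra every 100 bar, equilibrating for 15 minutes each time.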